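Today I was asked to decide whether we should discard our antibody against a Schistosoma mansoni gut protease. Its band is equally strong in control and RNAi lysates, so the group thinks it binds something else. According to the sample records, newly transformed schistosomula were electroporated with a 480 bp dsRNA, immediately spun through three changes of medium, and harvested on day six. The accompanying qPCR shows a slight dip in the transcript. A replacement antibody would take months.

Those three changes of medium removed the dsRNA before it could do much. Larvae this young are silenced mostly by continued soaking, probably as they swallow the medium. With only a pulse, I would expect 0–15% knockdown in the gut and around 50% in the tegument. Even a perfectly specific antibody could give an unchanged band, so I need properly depleted samples before judging it.

I will set up wells of about 400 fresh schistosomula, unpulsed, in 1 ml with 30 µg/ml dsRNA present for the full six days. Raising the dose offers little, and toxicity makes 90 µg/ml my ceiling. I will use Basch Medium 169 plus 5% serum, because RPMI would cost me most of the worms.

A gut target, like a tegument one, should drop by over 75%, although other tissues may reach only 40–75%. Support for these numbers is thin and reports from other labs are inconsistent, so I will pilot this gene against irrelevant dsRNA.

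Should the group want the pulse retained, I will run soaking alone beside pulsing followed by soaking, pulsing followed by washing, and pulsing ahead of dsRNA addition, each with its own control. The washed worms will show what electroporation achieves unaided.

For replication, fractional knockdown k gives a shift of d = −log2(1 − k) cycles. With s as the standard deviation of paired ΔCt differences, I need about 8(s/d)² + 2 independent batches for 80% power at two-sided 5% significance. Assuming s is 0.5, that is three or four at 75% knockdown, but almost forty at 15%.

Finally, I will amplify outside the dsRNA region, since DNase can leave template behind, and check untargeted transcripts and protease activity without relying on the worms' appearance. If transcript and activity both fall while the band persists, I will have grounds to doubt the antibody.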